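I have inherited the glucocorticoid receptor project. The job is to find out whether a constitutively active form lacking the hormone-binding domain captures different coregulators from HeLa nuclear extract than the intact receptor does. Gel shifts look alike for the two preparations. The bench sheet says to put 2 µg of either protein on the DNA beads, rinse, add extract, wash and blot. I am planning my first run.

The same 2 µg for both proteins catches my eye, because only DNA binding supports it. It also means more moles of the short form, but matching moles would not settle things. Similar binders can recruit best at several-fold different inputs, and beyond its optimum a good recruiter looks poor. Rinsing and staying below DNA capacity are no guarantee. Receptor might come off later and hold coactivators in solution, though that explanation is untested. The evidence concerns a different truncated receptor, so I need my own curves.

I will lock the other conditions and run both proteins from 4 µg down to about 0.06 µg by halving, all the way through the last wash. The intact receptor gets dexamethasone, and one tube gets no receptor. I will probe CBP as my benchmark, another known coactivator, a common receptor epitope and a receptor-independent loading control.

Each form gets the least protein that brings CBP near its own maximum, and I will extend the dilutions if an end tube wins. Only then will I compare candidates in triplicate, both as absolute recovery and as background-corrected signal per retained receptor.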